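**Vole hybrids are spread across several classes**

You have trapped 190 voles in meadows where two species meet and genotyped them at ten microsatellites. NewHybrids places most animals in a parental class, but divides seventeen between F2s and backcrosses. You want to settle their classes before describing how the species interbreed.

**Likely cause:** There may be no hybrids. With so few loci, shared allele lengths can get roughly a tenth of pure animals misclassified, even with high posterior probabilities.

**Remedy:** That rate rests on limited evidence, so measure yours. Simulate pure genotypes from reference populations, analyze them with identical settings, and multiply the fraction called hybrid by 190. Check whether seventeen clearly exceeds this expectation, allowing for uncertainty. See whether the same voles remain admixed in Structure (K = 2), in subsets, and with and without references. Call them putative until confirmed, ideally with thousands of SNPs.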